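Magnetic-bead clean-up is meant to get peptides ready for mass spectrometry. I've been reading that the detergent SDS limits losses on the way, but that doses harmless to larger samples smear the peaks of tiny ones and cost many identifications. Apparently a little gets through to the instrument.

PCR on sheep nasal swabs is meant to find carriers of a respiratory mycoplasma. Even purified extracts can be so inhibitory, possibly because of abundant background DNA, that a tenfold dilution finds more carriers than the neat material does.

In each case, I notice, the target is present but something delivered with it muffles the response.

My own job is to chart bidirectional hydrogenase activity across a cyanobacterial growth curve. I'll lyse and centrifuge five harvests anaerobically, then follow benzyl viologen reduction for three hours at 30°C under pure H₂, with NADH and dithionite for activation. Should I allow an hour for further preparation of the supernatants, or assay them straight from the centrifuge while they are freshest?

Going straight in would deliver all the soluble cell contents along with my target, inviting the same sort of interference. Hydrogenase corresponds to the peptides or mycoplasma DNA, and the unwanted cargo is probably small inhibitors or residual oxygen. Under dilute H₂ without activators, untreated extract gives out after around 30 minutes despite anoxic handling. I could mistake suppression for a low point in the growth curve. Dilution helps the swabs, but I have no grounds to rely on it here.

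I'll take the hour. Each 0.5 mL sample will go through an anoxic 5 mL desalting column, then be adjusted to 0.5 mg/mL protein and 2.5 mM fresh reduced glutathione. That roughly doubles the peak under dilute H₂, but is untested with my gas and activators. So I'll first split one extract into untreated, desalted, and desalted-plus-glutathione portions. If the benefit carries over, the last should run fastest and longest.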